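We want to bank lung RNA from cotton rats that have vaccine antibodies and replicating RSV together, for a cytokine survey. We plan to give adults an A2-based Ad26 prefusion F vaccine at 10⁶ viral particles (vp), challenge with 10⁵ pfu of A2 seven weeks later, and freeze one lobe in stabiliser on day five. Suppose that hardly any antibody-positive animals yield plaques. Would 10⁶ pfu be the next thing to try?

Best answer: Your samples have to come from animals in which a defence is present but fails, and you are testing that defence against the very target it was made for.

When protection is close to all-or-none, that middle state barely exists. Responders are protected, and only those that never responded succumb. A harder challenge may simply add damage of its own.

Here, almost any rat that seroconverts keeps A2 out of its lungs, and this remains true at 10⁶ pfu, even with less vaccine. The larger inoculum also tends to increase alveolitis in vaccinated and control animals alike. You would still have next to nothing to bank, and you might mistake inflammation from the inoculum for a feature of breakthrough.

What produces breakthrough is a mismatched strain combined with barely sufficient vaccination. Stay at 10⁵ pfu, but use RSV B Wash 18537, and reduce the vaccine to between 2×10⁵ and 6×10⁵ vp, favouring the bottom of that range. Both changes are necessary, since cross-protection nearly abolishes breakthrough at your present dose. Pilot your lot in two- to threefold steps, looking for about three quarters seroconversion. Then bank lungs at that dose, labelling each by its prechallenge antibody status and plaque result.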